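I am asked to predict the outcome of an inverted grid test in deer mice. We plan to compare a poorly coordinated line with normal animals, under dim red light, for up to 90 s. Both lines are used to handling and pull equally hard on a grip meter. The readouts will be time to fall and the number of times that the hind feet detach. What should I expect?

Unhandled deer mice might simply leap off, but ours are accustomed to us.

The second readout is harder to call, because it lumps together being unable to hold and not needing to. Wherever support can be given up, it is probably the surest movers who give it up most. Our clumsy line has the strength to clamp on, so the normal line could log more detachments, and I would be wrong to call that a poorer grip.

In laboratory mice, on thin evidence, healthy animals release their hindlimbs much more often than ataxic ones, which stay attached and halt for a few seconds at a time. Fall times can be alike. I suspect the same here, but deer mice may climb differently, so I will mark the prediction as tentative. I will score coded videos for releases with the forepaws holding, keep those apart from missed grasps and falls, and time halts from about 1 s upwards. Then I will correlate releases with beam missteps within each line. If releasing reflects skill, the correlation should be negative, and if it is positive I will reconsider releases as failures.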